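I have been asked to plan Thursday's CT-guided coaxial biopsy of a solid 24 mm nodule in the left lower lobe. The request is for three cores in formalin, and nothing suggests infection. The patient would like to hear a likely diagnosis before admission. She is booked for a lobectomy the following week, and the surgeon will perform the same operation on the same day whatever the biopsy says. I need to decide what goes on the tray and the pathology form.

A core result comes from a few narrow strips of a much larger lesion, so a cancer can be present without appearing on the slides. In solid nodules like hers, that happens with roughly a tenth of cancers. It matters when a negative report could send someone into surveillance or delay treatment. For those patients I would aspirate after coring and have a cell block made, which recovers about half of the missed cancers.

Could a negative report do that here? Her lobectomy is fixed in both extent and date. The pathologist will receive the entire nodule next week, and any cancer my needle misses will be diagnosed then. An extra specimen would change neither her treatment nor her final diagnosis. With no hint of infection, I have no need to collect fluid for culture either.

I should tell her that a benign biopsy would be provisional and that the surgical specimen will settle the matter. I will set up the ordinary tray, take the three cores, and send them in formalin as requested.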